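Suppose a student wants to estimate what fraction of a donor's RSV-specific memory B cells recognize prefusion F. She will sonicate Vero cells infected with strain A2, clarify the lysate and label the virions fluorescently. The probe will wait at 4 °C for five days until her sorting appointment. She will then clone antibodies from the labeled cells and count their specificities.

**1. What will her probe display?**

It will display almost no prefusion F. Sonicated stocks can start with little, and three refrigerated days remove nearly all of it.

**2. How will that affect her estimate?**

Prefusion-specific cells will be missed, making their fraction look too small even if other cells stain brightly.

**3. What should she change?**

She should harvest at 60–63 hours without sonicating, then label and sort that day. If the probe must wait, she should fix it fresh with about 0.05% formaldehyde at 25 °C for 24 hours.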